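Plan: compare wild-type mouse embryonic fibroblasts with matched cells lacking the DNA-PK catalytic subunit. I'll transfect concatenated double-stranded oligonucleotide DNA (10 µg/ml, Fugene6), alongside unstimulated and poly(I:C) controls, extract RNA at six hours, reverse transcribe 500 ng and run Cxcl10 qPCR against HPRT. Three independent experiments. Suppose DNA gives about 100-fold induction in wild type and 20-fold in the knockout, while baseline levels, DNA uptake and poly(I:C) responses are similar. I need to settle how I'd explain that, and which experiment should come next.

Your controls already narrow the explanation considerably. Similar baselines mean the fold changes are comparable, similar uptake argues against poor delivery, and the normal poly(I:C) response shows that the knockout can still use the shared TBK1 and IRF3 machinery and transcribe Cxcl10.

A single time point could make a shifted response look smaller. However, Cxcl10 RNA usually accumulates over several hours and stays elevated, helped by continuing DNA delivery and interferon feedback. A fivefold gap would need a delay of hours or an unusually early collapse, specific to DNA. Reduced output is more likely, and such a long delay would itself be a defect in DNA signaling.

The other possibility is that the two fibroblast populations differ in something besides DNA-PKcs. Expression of cGAS or STING can drift with passage or immortalization, which poly(I:C) would not reveal. Matched cells make this less likely, and nothing in your results points to it, but it is the most useful alternative to exclude next.

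I would explain the result as DNA-PKcs being needed for the full Cxcl10 response to transfected DNA, probably acting upstream of the point where DNA and RNA sensing converge. About 80% of the six-hour response is lost, while the remaining 20-fold induction is independent of the protein, plausibly through cGAS and STING. This does not yet show that DNA-PKcs is itself the sensor. Next, restore DNA-PKcs in the knockout, comparing wild-type protein, a kinase-dead version and empty vector. Use stable lines so that freshly transfected plasmid does not trigger the pathway, then repeat the stimulation and measure IRF3 activation alongside Cxcl10. Rescue by wild-type protein would establish causation, and rescue by the kinase-dead version too would point to a binding or scaffolding role.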